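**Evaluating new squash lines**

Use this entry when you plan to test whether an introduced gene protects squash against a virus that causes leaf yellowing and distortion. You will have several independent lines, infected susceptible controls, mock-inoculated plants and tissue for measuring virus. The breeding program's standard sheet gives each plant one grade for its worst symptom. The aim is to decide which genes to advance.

1. Grade yellowing and distortion individually from 1 to 5 in the first infection. In some plants a transgene relieves only one symptom, and a worst-symptom grade hides that benefit.

2. Compare each symptom with infected susceptible controls, because demanding donor-like health could eliminate a useful gene.

3. Keep the standard sheet if the symptoms change together. Otherwise, retain both grades.

4. Measure virus, since milder symptoms with unchanged load suggest tolerance.

5. Advance a gene for resistance when independent lines have less virus and at least one symptom is reduced.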